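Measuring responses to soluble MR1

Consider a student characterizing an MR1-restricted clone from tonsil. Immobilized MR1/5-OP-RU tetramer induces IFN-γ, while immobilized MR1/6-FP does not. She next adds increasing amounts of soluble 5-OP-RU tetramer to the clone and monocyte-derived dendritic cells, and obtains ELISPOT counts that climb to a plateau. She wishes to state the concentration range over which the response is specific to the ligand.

Declaring the whole range specific would credit 5-OP-RU with high-dose activity that the control might share. Dendritic cells internalize tetramer and can present its cargo themselves, and in their presence concentrated MR1/6-FP can stimulate despite being silent when immobilized. The effect is unexplained and known from one clone, so its threshold must be sought in each system.

The proper procedure pairs the tetramers at every concentration, from well under 0.1 pM to the maximum planned, always including dendritic cells. Cocultures receiving no reagent supply the background. The control is graphed as a curve in its own right, which may run along the baseline before lifting at the last doses.

The student should report where any lift begins and work below it, at a concentration giving a distinct but unsaturated agonist response. A rising control without a plateau has no reliable half-maximal dose. It calls for retesting on plastic, omitting the presenting cells, and comparing anti-MR1 with isotype antibody over several doses. By itself, it does not prove that 6-FP is an agonist.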